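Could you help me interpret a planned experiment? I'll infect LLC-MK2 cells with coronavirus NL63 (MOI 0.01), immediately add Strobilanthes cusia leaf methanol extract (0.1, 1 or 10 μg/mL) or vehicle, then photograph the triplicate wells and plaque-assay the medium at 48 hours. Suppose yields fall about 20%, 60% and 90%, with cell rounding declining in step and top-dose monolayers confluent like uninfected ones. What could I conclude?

You could conclude that the extract inhibits NL63 in LLC-MK2 cells in a dose-dependent way, reducing both infectious yield and cytopathic effect. Yield is halved at roughly 0.5 μg/mL, although three tenfold-spaced doses give only a coarse estimate.

Plaque assays measure infectious progeny, and a low MOI with a 48-hour incubation lets inhibition accumulate as infection spreads. The decline in rounding supports the titres with a separate readout, and the vehicle wells account for the solvent.

A crude extract could also lower yield by killing the host cells. However, losing enough cells to explain a 90% drop would leave sparse or visibly damaged monolayers. Yours would look healthier as the dose rises and remain confluent at the top dose, which points to protection from infection. You would only need a viability titration to put a number on the selectivity index.

Because the extract is present almost throughout, the result leaves open whether it acts on virions, entry or a later step, and which constituent is responsible.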